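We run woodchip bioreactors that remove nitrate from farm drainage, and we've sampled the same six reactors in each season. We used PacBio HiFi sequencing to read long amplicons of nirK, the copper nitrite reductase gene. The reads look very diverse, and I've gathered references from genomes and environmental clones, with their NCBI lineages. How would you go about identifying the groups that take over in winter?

Begin with your reference labels. Horizontal transfer has helped put similar nirK genes in unrelated organisms and divergent ones within single taxa. Even long, accurate reads can split a classifier's votes among phyla and end up called only Bacteria.

Build a protein tree and assign every reference copy to a published clade, or define well-supported clades where none exist. Leave doubtful copies unassigned, and keep clones that fall within clades, padding their missing ranks. Then put the clade before every rank, from `CladeX_Bacteria` to `CladeX_Genus`, so votes can converge on a clade even when the host is unclear.

Cluster with OptiClust, initially at 97%, because greedy clustering may merge variants with different seasonal patterns. Classify the representatives, starting at 50% bootstrap support, and report clade plus deepest supported taxon. Test seasons on the full table, permuting within reactors, across about ten rarefactions.

The benefit for your data is untested, so compare identical references with and without prefixes, tune the cutoff on held-out sequences, and check the winter OTUs on your tree.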